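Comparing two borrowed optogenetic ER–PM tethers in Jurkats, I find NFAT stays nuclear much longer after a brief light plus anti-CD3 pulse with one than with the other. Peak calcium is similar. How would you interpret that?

My best bet is that one tether releases more slowly in the dark, sustaining store-operated calcium entry after the pulse. NFAT follows the duration of the calcium signal much more than its peak, and a modest plateau can keep calcineurin active. Check which photoswitches you were sent: standard iLID resets within a minute or two, though its contacts take several minutes to disperse, whereas CRY2/CIB1 takes ten minutes or more. Get both plasmids sequenced, since borrowed constructs can carry unmentioned kinetic mutations, spacers or STIM1 fragments.

The next possibility is geometry. Even with the same iLID switch, a longer rigid spacer makes larger contacts that dissolve more slowly and less completely. A short tether can also exclude STIM1–Orai1 complexes from the junction, so the construct with the briefer response could be suppressing entry. Both effects would favour longer NFAT activity with the longer tether. Higher expression or dark binding could also enlarge contacts before you stimulate.

I'd follow contacts by TIRF, calcium and NFAT for 60 minutes after the pulse, in parallel wells if necessary. Compare cells with matched expression, and include light alone, anti-CD3 alone and tether-free cells given both, which tells you which response is abnormal. Use a red indicator such as Calbryte 590, because Fura-2 and GFP excitation can reactivate the switch. If your NFAT reporter is green, fix a time course instead.

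If contacts and calcium both linger, release kinetics is the likely explanation, so match the spacers as well as the switches. If contacts disappear together but the calcium tails differ, compare STIM1 access and resting contact area, then match the spacers or lower expression.

The quickest functional test is to add EGTA in excess of the medium's calcium, about 3 to 5 mM at pH 7.4, once NFAT is nuclear. If export rates become equal, continued influx explains the difference. If they don't, repeat with 1 µM cyclosporin A. A difference that survives calcineurin inhibition points to NFAT rephosphorylation or export, so check reporter levels and cell health.

Score single cells throughout, because Jurkat calcium oscillations vanish in averages and can sustain NFAT very effectively.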